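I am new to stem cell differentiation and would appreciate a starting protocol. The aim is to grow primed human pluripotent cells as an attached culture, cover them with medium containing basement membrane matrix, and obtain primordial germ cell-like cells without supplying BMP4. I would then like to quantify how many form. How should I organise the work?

Most people would let the cells attach overnight and add the matrix the next day. That gives cultures consisting largely of epiblast-like cysts or amniotic tissue on day 5, with no germ cell-like cells. Adding Geltrex just 2 hours after seeding produces them by day 3, at a few percent. The hour of addition is probably responsible, but scoring day and overlap with ROCK inhibitor differ too, so reproduce the early recipe intact before adjusting anything.

Coat your wells with 1% Geltrex. Distribute a single suspension at 30,000 cells/cm² in mTeSR plus 10 µM of the ROCK inhibitor Y-27632. After 2 hours, change half the wells to 4% (v/v) Geltrex medium with the inhibitor still in it. Leave the rest as your next-day comparison. At 24 hours, put both sets into inhibitor-free 4% Geltrex medium, and refresh it every day.

On days 3 and 5, score the share of all cells that carry TFAP2C, NANOG and SOX17 together. Should both sets be negative, examine your line, matrix and stain. Should the early set clearly win both times, carry on with it.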